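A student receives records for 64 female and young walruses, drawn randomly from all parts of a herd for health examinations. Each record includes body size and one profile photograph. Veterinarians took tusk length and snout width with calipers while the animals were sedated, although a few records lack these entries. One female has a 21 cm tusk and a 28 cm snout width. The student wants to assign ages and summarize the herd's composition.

Such data arise because tusks lengthen relative to the snout as a walrus grows, making their ratio a rough guide to age. The lengths can come from images or from the animal itself.

**Question 1. Does having just one photograph per animal make these ages too young?**

It does not. That problem arises when lengths are read from an image, where unnoticed tilt multiplies tusk length by the cosine of the angle out of the image plane. One then compares many frames to find the most perpendicular view, or pools classes and reports the probable bias. Here the lengths came from calipers, so the photograph never enters the calculation. The student should use the measurements as recorded.

**Question 2. How should the ages be assigned?**

First identify calves and yearlings by body size. For the remaining females, divide tusk length by snout width and find the highest threshold reached. The thresholds are 0.10 for age 2, 0.27 for age 3, 0.45 for ages 4–5, 0.65 for ages 6–9, 0.94 for ages 10–15 and 1.27 for older animals. The example gives 21/28 = 0.75, placing her at 6–9 years with no adjustment.

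**Question 3. How should the herd be summarized?**

Confirm that sampling covered the herd, as it did here, since dependent young cluster by the water. Count the animals in each of the eight classes and divide by the number classified. Retain incomplete records by assigning them visually to 0–2, 3–5 or 6+ years where possible, and give a second table including everyone assignable at that level. No frame comparison or warning about camera angle is needed. The report should still explain that individuals grow differently, so neighboring classes overlap, notably 4–5 and 6–9 years.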